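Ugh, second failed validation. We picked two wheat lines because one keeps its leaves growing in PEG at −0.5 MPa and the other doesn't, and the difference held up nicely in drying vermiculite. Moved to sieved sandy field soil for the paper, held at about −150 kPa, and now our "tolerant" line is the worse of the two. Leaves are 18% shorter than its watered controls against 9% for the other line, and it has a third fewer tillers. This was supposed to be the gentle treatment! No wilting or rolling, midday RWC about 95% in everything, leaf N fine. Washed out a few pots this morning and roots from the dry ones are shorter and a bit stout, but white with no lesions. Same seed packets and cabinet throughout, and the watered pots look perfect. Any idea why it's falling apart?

My best bet is that your soil is getting hard as it dries, so you're now ranking the lines on their response to mechanical impedance. PEG and vermiculite offer roots little resistance, but even loosely packed sandy soil can become strong enough to restrict them at −150 kPa. Impeded wheat roots grow short and stout, and probably signal the shoot to slow leaf growth and tillering even with normal water and N status. Water shortage alone tends to leave roots thinner or unchanged. Your line could well be tolerant of low water potential but sensitive to strong soil.

Less likely, the root zone is drier than your reading suggests, so check at two depths just before watering and adjust the target weight. Drying also cuts phosphorus supply, which hits tillering, so test shoot P and add basal P if it's low.

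The quickest check is to push a small cone penetrometer into your remaining dry and watered pots. Even 0.75 to 1 MPa can stunt wheat, and 2 MPa is seriously limiting. To confirm it, grow both lines for five to six weeks, with six to eight pots each, in:

- Your soil, both watered and at −150 kPa.
- Sand columns standing in nutrient solution, with the water table 30 cm below the surface. Load half with 17 kg on a 14 cm disc, using foam dummies for controls, to raise strength without drying. Failing that, compare watered soil at 1.2 to 1.3 and 1.6 to 1.7 g/cm³, keeping at least 10% air-filled porosity to avoid hypoxia.
- Vermiculite, both watered and at −150 kPa, as your low-strength reference.

Compare leaf lengths relative to each medium's controls. If the tolerant line also loses in loaded sand or dense, watered soil but holds up in dry vermiculite, strength is very likely your explanation. Pack soil in layers to a weighed mass, and calibrate water content at each density, since packing shifts the retention curve.

For the paper, call the treatment soil drying and report penetration resistance alongside water potential, since loose packing won't reliably prevent hardening. Water gently, because flooding slumps sieved soil. To soften it, try about a third vermiculite by volume, then recalibrate and recheck resistance. Keep these two runs, too, as a reversal explained by soil strength would be a result worth publishing.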